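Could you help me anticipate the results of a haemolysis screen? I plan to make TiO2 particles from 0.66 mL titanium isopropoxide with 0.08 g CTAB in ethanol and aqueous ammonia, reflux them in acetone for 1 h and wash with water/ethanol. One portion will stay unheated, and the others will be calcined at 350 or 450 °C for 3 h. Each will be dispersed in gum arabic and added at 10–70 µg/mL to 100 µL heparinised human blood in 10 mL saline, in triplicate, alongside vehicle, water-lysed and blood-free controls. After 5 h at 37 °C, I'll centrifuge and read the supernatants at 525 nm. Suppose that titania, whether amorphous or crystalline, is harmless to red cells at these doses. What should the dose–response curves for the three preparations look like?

Let's follow a red cell into the tube. It lands in saline with its plasma diluted about a hundredfold, leaving only a few micromolar albumin to mop up anything that attacks membranes. Then the particles arrive. We have agreed that the oxide is harmless, but what comes with it?

We made roughly 180 mg of titania around 80 mg of CTAB. In ammonia the oxide is negatively charged, so it holds the surfactant cation on its surface and in its pores. Acetone is a poor solvent for CTAB, and water/ethanol washes remove free surfactant much better than the ion-paired fraction. Calcination should destroy most of it at 350 °C and essentially all at 450 °C, but the unheated portion keeps its load.

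Within minutes in saline, sodium starts displacing that surfactant. Our cell takes it into its outer leaflet, changes shape and, given enough, leaks ions, swells and bursts over the following hours. Is there enough? A plausible residue of 5–10% by weight supplies roughly 10–20 µM at the top dose, around where CTAB lyses such dilute cells, but only 1–3 µM at the bottom. Albumin and anionic gum arabic will bind some and delay the onset. Still, we would probably need a residue below about 1% to ignore it, and these washes cannot be relied on for that.

So we should expect flat curves near vehicle for both calcined preparations, with 450 °C the safer bet, and a rising curve for the unheated one, near baseline at 10 µg/mL and climbing towards 50–70 µg/mL. Its height depends on the residue, and it could easily be mistaken for toxicity of amorphous titania. To separate the two, we can test a particle-free saline leachate alongside CTAB standards in the same vehicle, and retest the unheated powder after extraction with acidified ethanol and thorough rinsing.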